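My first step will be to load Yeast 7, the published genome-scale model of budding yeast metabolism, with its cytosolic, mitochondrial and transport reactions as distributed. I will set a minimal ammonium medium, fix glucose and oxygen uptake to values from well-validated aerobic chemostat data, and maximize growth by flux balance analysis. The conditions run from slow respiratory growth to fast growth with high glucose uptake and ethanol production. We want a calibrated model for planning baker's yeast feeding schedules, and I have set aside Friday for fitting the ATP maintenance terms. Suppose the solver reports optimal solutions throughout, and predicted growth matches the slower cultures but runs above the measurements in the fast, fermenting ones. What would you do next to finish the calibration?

Excess growth at high rates makes it tempting to raise growth-associated maintenance, but we should first ask what the slow cultures establish. With glucose and oxygen fixed, the electrons supplied by glucose must go to oxygen, biomass or secreted products. Slow cultures secrete little, so that balance almost fixes their biomass. A model with far too much ATP could therefore match them. In fast cultures, ethanol is the price of making ATP without more oxygen. If the model obtains ATP too cheaply, it can divert that carbon into biomass, giving exactly our pattern.

Could the network allow that? Transporters with different proton couplings, combined with reversible reactions in the cytosol and mitochondria, can form cycles that move protons for free and drive ATP synthase. An optimal solver status would not expose them, because flux balance enforces no thermodynamics beyond the assigned reaction directions. Fitted maintenance would conceal a limited leak, while an unlimited one would make growth insensitive to the fit.

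Missing enzyme capacity limits are less worrying. They help explain why yeast starts fermenting, but our measured uptakes already impose the restriction on respiration. Biomass composition also shifts toward protein and RNA at higher growth rates, which could leave a modest error, although we cannot interpret that until the ATP yields are sound.

Spurious ATP production is thus a serious risk, though the mismatch alone does not prove it, and we should test for it before Friday's fit. With growth and maintenance requirements set to zero, we would maximize ATP hydrolysis, first with all uptakes closed and then with glucose but no oxygen. The answers should be zero and about two ATP per glucose. Any excess gives us a flux route to trace and correct for direction or proton stoichiometry. Once both tests pass, we can fit maintenance across all conditions, checking predicted ethanol against the measurements before using the model for feeding schedules.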